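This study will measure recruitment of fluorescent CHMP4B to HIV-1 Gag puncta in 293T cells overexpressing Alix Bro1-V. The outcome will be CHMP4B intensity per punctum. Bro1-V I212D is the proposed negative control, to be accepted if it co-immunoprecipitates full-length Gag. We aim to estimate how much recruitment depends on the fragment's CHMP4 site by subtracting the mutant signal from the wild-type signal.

A Gag band arises from contacts at NC, p6 or both, so it can persist with one broken. Anecdote suggests that I212D retains full-length Gag, whereas it loses p6-deleted Gag in blots still lacking quantification.

Before subtracting, we will therefore test both imaging constructs against full-length Gag and Gag lacking each region in turn. Inputs and expression must match, and wild type must recover every version. If the mutant loses any, we will report the imaging difference as confounded and will not attribute it solely to the CHMP4 site.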